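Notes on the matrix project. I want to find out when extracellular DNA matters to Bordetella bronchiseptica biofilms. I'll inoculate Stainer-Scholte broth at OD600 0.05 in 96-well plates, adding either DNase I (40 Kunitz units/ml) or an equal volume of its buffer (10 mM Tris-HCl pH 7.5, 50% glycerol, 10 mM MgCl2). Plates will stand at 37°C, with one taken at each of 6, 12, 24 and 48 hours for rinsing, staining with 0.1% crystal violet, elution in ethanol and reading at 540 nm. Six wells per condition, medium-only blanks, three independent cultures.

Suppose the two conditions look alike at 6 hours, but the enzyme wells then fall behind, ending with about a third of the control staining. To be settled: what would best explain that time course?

Let's imagine we credit extracellular DNA and turn out to be wrong. What would our buffer wells and blanks have missed? Crystal violet only measures what stays attached, so an enzyme that slowed growth could also give a gap that widens with time.

How plausible is that? We'd need something like a threefold shortfall in cells. DNase I is a protein of about 31 kDa that doesn't cross an intact Gram-negative envelope, so it cannot reach the chromosome. Our dose is roughly tens of micrograms per millilitre at most, and the glycerol and magnesium are matched. Toxicity on that scale is very unlikely, and viable counts from whole, dispersed wells would check it cheaply.

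We should also ask whether the 6-hour match just reflects little staining in either condition. That matters if the readings sit near the blanks, but an inoculum of OD 0.05 supplies tens of millions of cells per millilitre, so measurable attachment is reasonable. An inactive enzyme is a poor explanation for the early match, since it is freshest then and the medium supplies divalent cations.

Our best explanation is that initial attachment depends little on extracellular DNA, relying on adhesins such as filamentous haemagglutinin, while later accumulation needs DNA to hold the growing community together. As DNA is released, the enzyme cuts it, and cells are shed or lost on rinsing. We'd place the onset between 6 hours and the first time point that diverges, without reading the two-thirds loss as the fraction of the biofilm made of DNA.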